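A molecule released into a dish of culture medium can be diluted until the analysis software overlooks it. That may explain how the metabolite carrying a drug's effect can dwindle inside cells without registering outside. Researchers who pursue only increases will discard it.

Bacteria can slip out of the accounts too. Their survival in immune cells is commonly measured with antibiotic in the surrounding liquid, which kills any that emerge. A strain good at leaving therefore seems bad at surviving. Either way, scarcity may reflect departure.

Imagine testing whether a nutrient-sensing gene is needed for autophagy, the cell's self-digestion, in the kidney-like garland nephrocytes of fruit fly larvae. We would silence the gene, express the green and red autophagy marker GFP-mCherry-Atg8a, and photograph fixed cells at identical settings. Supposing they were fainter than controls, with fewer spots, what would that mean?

The photographs show only what has not yet gone. The marker is our metabolite or bacterium, except that it exits by being digested. Nephrocytes probably digest it exceptionally fast, so faintness can accompany heightened autophagy. We might declare the gene essential to a process it actually restrains.

These cells may offer neither large spots nor a reliable red signal. Measure green fluorescence across whole cells in five to ten larvae per group, relative to controls, and provisionally read a drop as more autophagy. Laboratories report mixed results, so test the rule: silencing Tor, a brake on autophagy, should dim the cells, while silencing Atg5, which autophagy requires, should brighten them.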